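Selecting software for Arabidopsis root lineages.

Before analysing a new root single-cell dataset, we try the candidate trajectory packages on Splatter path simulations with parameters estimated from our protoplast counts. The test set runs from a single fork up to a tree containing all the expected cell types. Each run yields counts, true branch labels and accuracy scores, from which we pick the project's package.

1. Compute the proportion of nearest-neighbour links between branches lacking a common fork, in normalized counts and embeddings. Splatter's branches increasingly run into each other as forks multiply.
2. View cells coloured by true branch, because that proportion is an unvalidated guide.
3. Rank packages only at tree sizes where those links are scarce. Accidental contacts damage packages unequally, so unfiltered scores can mistake sensitivity to contact for trouble with complexity.
4. Confirm the winner using another simulator, screened the same way, because one generator's geometry may favour it.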